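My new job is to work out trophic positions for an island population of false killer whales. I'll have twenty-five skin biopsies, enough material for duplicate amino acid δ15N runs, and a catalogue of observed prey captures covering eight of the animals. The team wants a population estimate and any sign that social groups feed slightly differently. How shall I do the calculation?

Whichever equation I pick will import a step size from other creatures, along with a reference signal that supposedly passes unchanged from food to feeder. If the reference creeps upward too, the gap narrows and the food chain looks shorter than it is.

Phenylalanine appears to behave that way in killer whales, which partly explains why pairing it with glutamic acid can lose two levels. I can only suspect the same here, but I risk describing hunters of large fish as plankton feeders.

I'll start with proline, which gives reasonable answers in Norwegian killer whale skin: TP = 1 + (Pro − Phe − 3.1)/4.5. Other labs' data agree only in part, and species can be misranked, so my eight documented animals come first. They should land near one plus the diet-weighted mean position of their prey. If they're far off, I won't use it, and either way I'll make no comparisons with other populations or tissues.

For the social groups, I can't depend on threonine. I'll cluster untransformed multi-amino-acid profiles, with Euclidean distance and complete linkage, and let those eight animals label the clusters.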